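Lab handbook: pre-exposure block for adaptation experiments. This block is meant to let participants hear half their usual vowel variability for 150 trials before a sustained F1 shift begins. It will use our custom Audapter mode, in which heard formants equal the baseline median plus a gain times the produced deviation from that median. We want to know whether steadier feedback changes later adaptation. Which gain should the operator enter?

1. Pilot gain 0, with a gain 1 control. Even this nominal clamp leaves roughly half the mid-vowel deviation, probably through real-time tracking and filtering errors.
2. Record microphone and headphones, since delivery varies by speaker. Over 40–60% of each vowel, convert F1 and F2 to c = 1200 × log2(F / median), then take D = sqrt(c1² + c2²).
3. Calculate each speaker's R = mean heard D / mean produced D to quantify what remains.
4. If R averages about 0.5, try a gain near 0, as 0.5 may remove too little. Raise it if R falls clearly below target, and adopt the setting whose measured R confirms the halving.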